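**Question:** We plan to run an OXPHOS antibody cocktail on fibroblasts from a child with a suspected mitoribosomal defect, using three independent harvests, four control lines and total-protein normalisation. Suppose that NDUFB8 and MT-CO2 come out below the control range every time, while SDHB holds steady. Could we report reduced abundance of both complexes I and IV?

**Best answer:** You are letting one subunit speak for each complex, so consider how that can go wrong. A component may linger after the machine it belongs to has failed, making things look better than they are. In mitoribosomal disease, MT-CO2 sometimes does this, staying normal while COX4 and complex IV activity fall.

That mistake requires a normal band to be taken as reassurance. Yours would be reproducibly low, and a low MT-CO2 band remains informative. Steady SDHB, from the entirely nuclear-encoded complex II, also argues against a general shortage of mitochondria.

So yes, read the cocktail in the ordinary way. Show each harvest against the control range, and report reduced abundance of complexes I and IV with complex II preserved, a pattern consistent with a mitoribosomal defect. That statement needs no second complex IV antibody.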